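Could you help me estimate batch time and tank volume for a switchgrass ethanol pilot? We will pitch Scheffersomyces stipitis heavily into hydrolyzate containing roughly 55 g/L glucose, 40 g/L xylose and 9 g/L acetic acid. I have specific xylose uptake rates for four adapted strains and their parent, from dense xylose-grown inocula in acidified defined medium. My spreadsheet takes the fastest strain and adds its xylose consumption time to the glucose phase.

Before sizing tanks, measure those rates with glucose-grown cells too. Your spreadsheet assumes that full xylose uptake begins as soon as glucose disappears. Your cells must first induce that metabolism in acid, which can cost a poor switcher more than half its average rate while barely affecting a good one. Both the batch time and the strain choice could therefore be wrong. Evidence for changed rankings is slim, so establish what your own strains do.

1. Prepare replicate defined-medium starters of all five strains on 50 g/L glucose and, separately, 50 g/L xylose.
2. Collect them at the same growth stage, verifying that sugar remains, since cells that exhaust glucose may lose repression. Wash in sugar-free buffer and pitch immediately at an optical density of 40–50.
3. Use 60 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, keeping pH and aeration alike. The zero level shows whether a switching advantage depends on acid. Expect acid to slow glucose-grown cells more.
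4. Find q = xylose concentration consumed / (hours × mean biomass concentration), from pitching to one endpoint before any culture runs out. Leave the lag in, and measure ethanol yield.
5. Rank against the parent for each starter sugar. Use q(glucose-grown)/q(xylose-grown) to see how much rate each strain retains, and do not pool without testing the strain × preculture interaction.
6. Favor the glucose-grown leaders if the lists differ. Run them in your switchgrass hydrolyzate and measure specific and volumetric rates, because poor growth can cancel a per-cell advantage.

Take fermentation time from those hydrolyzate runs, including any pause between sugars, and add turnaround to get cycle time. Total working volume is then daily hydrolyzate volume multiplied by cycle time in days. Add headspace to obtain the vessel size.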